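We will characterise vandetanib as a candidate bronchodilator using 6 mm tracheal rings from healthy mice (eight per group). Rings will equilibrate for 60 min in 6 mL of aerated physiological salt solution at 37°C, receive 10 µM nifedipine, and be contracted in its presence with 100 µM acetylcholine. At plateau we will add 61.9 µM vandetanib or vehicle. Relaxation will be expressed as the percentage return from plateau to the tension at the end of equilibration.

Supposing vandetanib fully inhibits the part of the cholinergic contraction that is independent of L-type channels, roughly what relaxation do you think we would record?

The reference tension is taken before nifedipine is added, which would matter if the rings had appreciable active tone at rest. Nifedipine or vandetanib could then pull tension below that reference and give a relaxation above 100%. Healthy mouse trachea, however, has little or no spontaneous tone. Its tension after equilibration is essentially passive, so nifedipine should leave the baseline where it was.

Nifedipine at 10 µM blocks the L-type contribution before acetylcholine arrives. The plateau may be smaller than in untreated rings, but all of it depends on other mechanisms, including calcium release from stores, entry through other channels and calcium sensitisation. Because relaxation is scaled to this plateau, its smaller size does not limit the percentage.

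If vandetanib fully inhibits that component, tension will return to about its value at the end of equilibration, and you should record roughly 100% relaxation. Slight baseline drift may put individual rings a few percent to either side, while vehicle-treated rings should retain most of their contraction over the same interval.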